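An embryologist would naturally assume that unstained tissue lacks the RNA being sought. Yet whole mouse embryos can show nothing in dense facial tissue where frozen sections reveal weak expression, possibly because probes enter poorly.

Similarly, a green fluorescent tag can remain invisible in a fixed cell's acidic compartments until detergent opens them, possibly by admitting neutral buffer. In each case something present is scored as missing while it remains enclosed.

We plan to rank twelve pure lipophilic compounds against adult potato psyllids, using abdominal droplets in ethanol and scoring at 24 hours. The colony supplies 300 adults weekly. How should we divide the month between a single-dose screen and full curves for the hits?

The schedule relies on negatives from surface treatment, and these can arise whenever a covering keeps an agent from its target.

- **What must enter:** probe, buffer, insecticide.
- **What may block it:** tissue, membrane, waxy cuticle.
- **What gets overlooked:** a transcript, a tag, a potent compound.

Unlike fixed specimens, our insects must survive the remedy. In citrus psyllids, a dissolved compound can seem inactive until 0.01% Tween-80 is added, probably aiding uptake. For potato psyllids this is only a suspicion, so spend the first week testing a few compounds with and without it, each against its own vehicle control. Killing only with surfactant would show that formulation was limiting. If vehicle mortality stays under 10%, screen in week two with Tween in all doses and controls, leaving a fortnight for curves.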